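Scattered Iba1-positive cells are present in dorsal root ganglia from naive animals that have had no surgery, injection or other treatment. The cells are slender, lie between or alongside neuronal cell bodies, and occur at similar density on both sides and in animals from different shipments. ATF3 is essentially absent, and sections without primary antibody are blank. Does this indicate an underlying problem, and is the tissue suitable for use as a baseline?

Nothing is wrong, and the tissue is suitable as a baseline. Healthy dorsal root ganglia contain resident macrophages, which express Iba1 and are typically slender cells lying between or alongside neuronal cell bodies. Similar density across sides and shipments is what you would expect of that population. The near absence of ATF3 argues against neuronal injury, and the blank controls exclude appreciable autofluorescence or nonspecific secondary binding.

To use the tissue for comparison:

1. Match ganglion level, age, sex and fixation to the experimental animals, and include naive sections in every staining run so that batch differences are visible.
2. Image with identical settings, choosing a threshold that retains the fine processes. These cells are real signal and should not be subtracted as background.
3. Measure Iba1-positive area fraction or cells per mm² within neuron-rich regions, blinded to group. Average three to five spaced sections to give one value per animal.
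4. Record shape as well as abundance. A response to injury usually brings larger, more numerous cells, often forming rings around neurons.

If you add CD68 or CD206, expect some resident cells to be positive for those too. An occasional ATF3-positive neuron is also normal. For surgical or injection studies, keep a sham or vehicle group alongside the naives, because the procedure alone can raise Iba1 above this resting level.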